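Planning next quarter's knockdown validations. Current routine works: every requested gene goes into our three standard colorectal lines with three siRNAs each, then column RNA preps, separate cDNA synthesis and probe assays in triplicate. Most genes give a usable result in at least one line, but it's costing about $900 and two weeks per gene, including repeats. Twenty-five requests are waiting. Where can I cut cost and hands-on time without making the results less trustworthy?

The biggest saving is to stop testing every gene in all three lines. Look up expression in DepMap or your own RNA-seq and start with the best-expressing line, ideally above about 10 TPM, unless the requester needs a particular one. That removes up to two thirds of the samples, and probably many repeats caused by low expression. Flag genes that are consistently below about 1 TPM in all three before ordering anything, even if a knockdown has been published, since there is probably little to silence. Check those by qPCR in your own stocks, and suggest an expressing line if they are barely detectable.

Next, batch about eight genes at a time in 96-well plates with shared controls. Keep three separate siRNAs, bought at the smallest scale, and reverse transfect at about 10 nM in duplicate wells, harvesting at 48 hours. Put non-targeting wells and a proven positive control siRNA on every plate, with enough control lysate to run each target assay.

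Replace columns and separate cDNA synthesis with direct lysis, including DNase, and one-step RT-qPCR. This saves the most hands-on time, although commercial lysis kits can be expensive, so compare prices per sample. Keep lysate to about 10% of the reaction to limit inhibition, and run 10 µl reactions in duplicate. Separate transfections tell you more than a third PCR replicate does.

For genes you'll only test once, SYBR with predesigned exon-spanning primers is usually much cheaper than a new probe. Check for a single melt peak, 90 to 110% efficiency and a clean no-RT control. Keep probes where you already own them or where specificity is poor, and retain columns for transcripts appearing beyond about cycle 30.

Before switching, run three previously validated genes both ways, including a weakly expressed one, and look for agreement within about ten percentage points. Then fix a pass rule, such as two siRNAs each giving at least 70% knockdown, confirmed in a second independent transfection and normalised to two reference genes. Only failures move to another expressing line. Each report should name the line tested and give the raw control Ct, because percentage knockdown hides a faint baseline. Your 25 requests should fit into three batches plus a round of repeats.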